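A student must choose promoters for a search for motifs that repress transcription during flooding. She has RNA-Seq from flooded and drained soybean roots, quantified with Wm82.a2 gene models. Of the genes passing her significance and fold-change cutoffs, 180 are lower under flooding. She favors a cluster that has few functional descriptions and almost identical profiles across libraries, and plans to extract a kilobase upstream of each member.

Poorly annotated Wm82.a2 models falling in lockstep suggest ribosomal DNA, dozens of segments of which are annotated as genes.

1. Why would they pass her cutoffs? They all collect residual rRNA reads, so less rRNA in flooded samples lowers them together.

2. How could that mislead the motif search? Their repeated flanking sequences could resemble shared regulatory elements.

3. What should she do first? She should flag transcripts matching nuclear or organellar rRNA at roughly 90% identity over 100 bases, tally them separately, and repeat normalization and testing without them before choosing promoters.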